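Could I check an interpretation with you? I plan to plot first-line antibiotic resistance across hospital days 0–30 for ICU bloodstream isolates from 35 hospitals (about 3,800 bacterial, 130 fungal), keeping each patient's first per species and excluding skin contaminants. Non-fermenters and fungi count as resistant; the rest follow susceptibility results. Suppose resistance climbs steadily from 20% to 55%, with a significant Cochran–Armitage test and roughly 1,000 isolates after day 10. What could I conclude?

The Cochran–Armitage test was built for independent binary observations in ordered groups, with the outcome meaning the same thing in each group. These isolates fit reasonably well. Keeping the first per species removes most repeat sampling, and the outcome consistently means that first-line treatment would not cover the organism. Isolates from one hospital are correlated, which widens the uncertainty, but is unlikely to erase a 35-point rise. Hospital mix could explain it only if late isolates came overwhelmingly from much more resistant sites, which stratifying by hospital would show.

Counting fungi as resistant could inflate the trend because fungaemia tends to occur later. Yet fungi make up only about 3% of the isolates. Even if all 130 fell among the 1,000 after day 10, with bacterial resistance fixed at 20%, that group would reach only about 30%. A realistic spread would contribute a few points, so fungi cannot plausibly account for a steady climb to 55%.

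Changes in bacterial species could contribute much more, since non-fermenters and other intrinsically resistant organisms also tend to appear later. For a question about coverage, however, that shift is part of the effect being measured. It would mislead only if the curve were read as individual species becoming more resistant.

The supported conclusion is that ICU bloodstream isolates obtained later in a hospital stay are substantially less likely to be covered by first-line antibiotics, with resistance as defined rising from about one in five to over half. Hospital day is therefore a useful marker when considering empirical therapy. The curve does not establish that staying longer causes resistance or that strains acquire it during admission. Plotting species composition and within-species resistance would show how much each contributes.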